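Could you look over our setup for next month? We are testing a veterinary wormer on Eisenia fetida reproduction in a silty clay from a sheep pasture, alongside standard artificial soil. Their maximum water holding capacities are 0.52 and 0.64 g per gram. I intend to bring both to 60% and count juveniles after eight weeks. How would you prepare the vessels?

I would give both soils the same suction, since that governs water availability. Although 40–60% serves artificial soil well, your clay at 60% could be near pF 3 or beyond, where worms may stop reproducing.

Obtain both retention curves with a suction table and pressure plate. Locate the artificial soil's pF at 55% of capacity, roughly 1.6 (−40 hPa), and moisten both to that value after dosing. Field soils can require 65–80%. Without curves, start your clay at 75%, or 0.39 g per gram, and adjust by tensiometer. Support for this target is limited, so compare juvenile counts in your controls.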